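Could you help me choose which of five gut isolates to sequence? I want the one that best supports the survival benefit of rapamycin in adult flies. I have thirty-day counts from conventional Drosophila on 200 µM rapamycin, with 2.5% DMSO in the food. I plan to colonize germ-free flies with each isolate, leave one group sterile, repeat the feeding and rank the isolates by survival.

Your counts combine deaths from aging, drug and solvent, and microbes can influence each. DMSO at 2.5% can kill germ-free adults unaided, so your ranking could reward solvent protection. Plain-food controls cannot recover a benefit buried under those deaths.

Use 0.25% throughout, adding 250 µL of fully dissolved 80 mM stock per 100 mL, and redo the conventional group. That level still needs verifying, and colonized flies may tolerate it poorly. Compare vehicle with plain food in every group, reducing DMSO if survival drops. Then rank isolates by rapamycin's gain over their own vehicle controls.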